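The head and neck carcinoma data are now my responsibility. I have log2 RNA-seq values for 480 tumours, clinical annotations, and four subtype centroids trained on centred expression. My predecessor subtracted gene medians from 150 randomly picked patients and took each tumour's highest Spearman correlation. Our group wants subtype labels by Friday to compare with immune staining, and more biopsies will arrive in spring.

Before reusing those labels, I should ask whether another 150 patients would have produced them. These subtypes shade into one another. Wherever two correlations are nearly level, a nudge to the medians can change the winner. Enlarging the draw won't remove that, and small standard errors on the medians won't tell me how many labels are safe.

I need a centre that barely depends on the draw, so this is my plan.

1. I'll verify that all 480 were normalised alike and cover the usual clinical range. If a major subtype is missing, I shouldn't build a reference here.
2. I'll get rough labels for everyone by the existing route. A starting set needs at least 50–100 tumours, so 150 will do.
3. I'll split the full 480 by rough label and take each gene's mean log2 value in each group.
4. I'll calculate centre(g) = [m(g,1) + m(g,2) + m(g,3) + m(g,4)] / 4, where m(g,k) is gene g's mean in group k. This is the step that matters most. Each subtype gets a quarter of the weight however common it is, and a few swapped labels should hardly move means drawn from the full cohort.
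5. I'll return to the original log2 values, subtract this centre and redo the correlations.
6. I'll run all of this from ten random starts, calculate agreement for every pair of runs, and flag persistent switchers and narrow wins.

In breast cancer, I would expect roughly 5% disagreement to become roughly 1%. I can't promise that for this tissue, so my reruns will have to show it.

I'll store the centre for the spring biopsies, which must go through identical quantification and normalisation. On Friday I should also explain that some old labels will change, and that a repeatable label can still be biologically wrong.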